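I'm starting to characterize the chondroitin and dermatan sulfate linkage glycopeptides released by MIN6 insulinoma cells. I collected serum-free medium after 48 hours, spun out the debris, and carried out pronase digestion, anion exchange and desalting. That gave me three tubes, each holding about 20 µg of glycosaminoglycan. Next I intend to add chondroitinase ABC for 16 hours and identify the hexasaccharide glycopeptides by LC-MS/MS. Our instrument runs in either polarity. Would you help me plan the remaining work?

Put a nuclease digestion ahead of the chondroitinase. Even spun, serum-free medium contains nucleic acids, and your enrichment has concentrated them. They can impair the lyase enough that most linkage regions end up as octasaccharides after 16 hours, invisible to a hexasaccharide search.

Use one tube as a pilot, following your original plan. It will also serve as your control.

Take up the other two in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2. Add benzonase and hold them at 37 °C for two hours. This is the step that matters most.

Should the pilot show plenty of nonsulfated oligosaccharides, match their fragment spectra against chondroitin and hyaluronan standards. Hyaluronan may compete for the lyase, although that is less certain. If it is present, give each tube 300 mU of Streptomyces hyaluronidase every hour for four hours and continue overnight. This enzyme leaves chondroitin intact.

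Next, heat-inactivate and rinse out the small fragments by ultrafiltration. Only now should chondroitinase ABC go in.

For all runs, define the serine modification as 993.2809 + 379.1115n + 79.9568s Da, with s sulfates and n additional disaccharides. Begin with n between zero and four, permit sialic acid (291.0954 Da), and prune according to spectra you have verified. Keep hexasaccharides in the pilot search too.

To judge completion, pool the intensities of all charge states, adducts and sulfate-loss ions for each remnant length, and compare the treated tubes with the pilot. A good digest can be roughly nine-tenths hexasaccharide. In negative mode, trace m/z 458.06, using charge to distinguish monosulfated disaccharides (singly charged) from disulfated tetrasaccharides (doubly charged). Aim for tetrasaccharides below about 1% of released products, with no larger pieces.

Support for this procedure is limited, and the benefit will probably vary with nucleic acid load and enzyme dose. Let your own control show its size, and exclude inhibition before attributing any long remnant to beta cell biology.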